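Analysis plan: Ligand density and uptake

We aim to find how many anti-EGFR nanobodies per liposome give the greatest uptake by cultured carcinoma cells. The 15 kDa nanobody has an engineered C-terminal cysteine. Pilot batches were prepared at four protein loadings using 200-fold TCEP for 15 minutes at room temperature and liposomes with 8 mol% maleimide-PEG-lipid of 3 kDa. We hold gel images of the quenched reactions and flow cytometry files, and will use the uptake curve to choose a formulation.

Establish the number of lipid anchors per nanobody before fitting uptake against density. The pilot reduction can open the internal disulfide despite its burial, giving three thiols for a maleimide-rich surface to capture. Such protein counts as coupled but may be misfolded or badly oriented, which could distort the apparent optimum.

For each band, we will calculate anchors as (conjugate mass − 15 kDa)/3 kDa. Bands near 18, 21 and 24 kDa suggest one, two and three anchors, while 30 kDa suggests dimer. A 24 kDa band will not be written off as a PEG artifact. If multiple anchoring is prominent, we will remake the series as follows.

1. Reduce with 200-fold TCEP for 5 minutes at room temperature or 15 minutes on ice, then spin desalt at once. Retain the pilot treatment as a harsh reference.
2. Begin with 4 mol% each of maleimide-PEG-lipid and methoxy-PEG-lipid, and compare neighboring fractions at constant total PEG. Dropping to 1–2% maleimide can leave half or more of the protein free.
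3. Couple at each intended loading, within 12–500 maleimides per nanobody, at pH 7.4 for 2 hours at room temperature and then overnight at 4 °C. Expect lower efficiency at the highest loadings. Quench with 100-fold cysteine over maleimide.
4. Run SDS-PAGE beside free nanobody before dialysis.
5. Select conditions that keep both conjugated/(conjugated + free) and the single-anchor share of conjugate high. Heavy product that lightens with gentler treatment indicates over-reduction. Rising free protein suggests too little reduction or maleimide.
6. Verify binding on EGFR-positive and EGFR-negative cells, including competition with free nanobody, and then fit uptake against coupled density.

These starting settings rest on gels of a single nanobody, and binding loss from extra anchors is unproven. Our own comparison will therefore decide the conditions, with mass spectrometry if an exact count is needed.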